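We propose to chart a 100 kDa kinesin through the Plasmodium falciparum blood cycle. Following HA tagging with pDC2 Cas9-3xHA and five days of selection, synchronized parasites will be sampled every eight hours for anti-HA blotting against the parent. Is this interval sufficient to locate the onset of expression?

**Review:** The schedule presumes that one band has one source. Anything of matching size can stand in for an absent target, as in polyploid plant genotyping, where a related locus can supply the "intact" PCR band after both true copies are interrupted. Here a substitute could make onset look too early, however often you sample.

HA-tagged Cas9 can continue to be expressed after selection, yielding bands around 168 kDa and, presumably by breakdown, 95 kDa. The parent controls for neither. Before scheduling, run a long pilot gel including stage-matched parasites that express this Cas9 without other HA proteins, and confirm their 168 kDa band. Follow only a band missing from both controls. If it cannot be resolved, use a verified Cas9-free clone for the time course.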